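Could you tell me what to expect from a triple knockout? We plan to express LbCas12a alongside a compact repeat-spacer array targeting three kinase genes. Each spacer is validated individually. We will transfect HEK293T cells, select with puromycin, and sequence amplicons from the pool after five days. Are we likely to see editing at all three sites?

You are asking one component to prepare its own working parts as well as use them. Such economical designs can succeed in one host and fall short in another, so what counts is their record in yours.

The warning comes from stably transformed rice. There, a compact array can leave most plants incompletely edited, while near-complete biallelic editing takes a dedicated Pol II cassette with hammerhead and HDV ribozymes around each crRNA. The cause is unknown and labs' results are mixed, so anyone working in rice should compare designs.

Your cells, however, are mammalian, and compact arrays are established to work in them. With active spacers, expect editing at all three sites, though not necessarily at equal rates. Keep the array, and transfect, select and sequence as planned.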